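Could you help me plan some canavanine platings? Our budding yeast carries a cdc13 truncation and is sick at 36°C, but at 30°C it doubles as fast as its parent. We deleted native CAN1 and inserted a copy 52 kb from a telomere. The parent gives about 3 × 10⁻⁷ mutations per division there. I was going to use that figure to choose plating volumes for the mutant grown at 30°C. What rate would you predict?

Plan for roughly four times that, around 1.2 × 10⁻⁶. Doubling time describes most cells, but a few can resect beyond 70 kb, leaving your reporter single-stranded and highly mutable. The effect should fade out by about 90 kb, so add a control insertion near 100 kb. Grow at least twelve cultures per strain at 30°C and select at 23°C. Solve μ = f/ln(Nμ) for the rate, using mutant frequency f and final cell number N, and compare medians with 95% confidence intervals. My estimate rests on one allele and arm, so plate two dilutions.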